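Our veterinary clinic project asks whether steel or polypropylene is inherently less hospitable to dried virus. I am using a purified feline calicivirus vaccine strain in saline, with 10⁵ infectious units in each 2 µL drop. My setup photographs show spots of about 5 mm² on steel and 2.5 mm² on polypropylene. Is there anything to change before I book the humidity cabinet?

Yes, equalize infectious units per wetted area. Polypropylene currently starts twice as dense, which can prolong detection regardless of its chemistry. Spread the same inoculum over equal marked areas if it stays there. If it retracts, halve the polypropylene concentration so that both start at 2 × 10⁴ units/mm², and report the differing doses and drying times. Run both at a tenth of that density too, since applying this principle beyond glass is an extrapolation. A survival difference at equal density would suggest a material effect beyond spreading.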